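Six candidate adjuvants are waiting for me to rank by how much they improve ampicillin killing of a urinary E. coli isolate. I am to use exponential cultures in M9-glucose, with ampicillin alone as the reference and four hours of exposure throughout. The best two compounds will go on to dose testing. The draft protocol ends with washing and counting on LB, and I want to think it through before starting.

A ranking from colonies only works if survivors plate equally well from all seven treatments, and I have good reason to doubt that. In at least one uropathogenic strain, my reference condition gives about 50-fold fewer survivors on LB than by liquid recovery or imaging. Adding 80 g/L α-methylglucoside closes the gap between plates and imaging, so an additive can change how well survivors are counted.

I cannot predict whether my compounds will do that. One that lowered plate recovery would look potent, while one that raised it could conceal useful killing. Dividing by the ampicillin control would fix neither error.

I am rewriting the counting step around most probable number (MPN).

First, I will sample every culture before and after treatment and wash away both antibiotic and adjuvant.

Next, each suspension gets three rows of a 48-well plate, with 450 µL of drug-free M9-glucose per well. I will add 50 µL to the first well and continue with 50 µL transfers, extending onto another plate if dense samples need it. The same suspension also goes on LB.

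Then I will incubate in a humid box, provisionally for a lag of several hours and another 28 doublings. A three-tube MPN table, with the dilution factors, turns the positive wells into concentrations.

Finally, survival is the final concentration over the initial one, and each compound's score is survival with ampicillin alone divided by survival with the combination. Counts are good to only about fivefold, so close scores remain ties until I add wells.

As for the LB counts, I will investigate any pretreatment discrepancy before going further. Agreement within about fivefold in all seven treated groups would let me return to plates. A reproducible MPN excess of about tenfold or more in even one, arising only after treatment, keeps the entire panel in liquid.

I will choose the two finalists from the MPN scores.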